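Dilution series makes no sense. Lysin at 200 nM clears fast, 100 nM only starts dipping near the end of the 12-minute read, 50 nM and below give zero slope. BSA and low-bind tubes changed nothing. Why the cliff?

Most likely the cliff is a lag that outlasts your read. Lysis curves are often sigmoidal, and less enzyme means a longer wait, possibly because wall damage must accumulate before cells burst. The late dip at 100 nM fits that, and BSA and low-bind tubes have made adsorption unlikely.

Run 200, 150, 100, 75, 50 and 25 nM with a buffer control, at your usual cell density and half of it. Lags can exceed an hour, so allow three hours, or longer if the curves haven't levelled off. Then look for these patterns:

- If the lower doses clear progressively later, it is just lag. Keep a read long enough for the slowest to finish.
- If low doses stall and halving the cells moves the cliff to about half the concentration, the enzyme is probably staying bound to walls and turning over poorly. Use fewer cells, or try 150 mM NaCl if your buffer is low in salt.
- If neither fits, you may be diluting out something helpful from the stock, such as salt, calcium or reductant. Give every well the same amount of storage buffer.

If low doses remain flat, preincubate dilute enzyme at assay temperature for 30 minutes and compare it with a fresh dilution to check for decay.

For comparing samples, use equal concentrations, correct for the buffer control's decline, and report the lag and the steepest slope separately, since initial slopes mostly measure the lag. The lag is where the tangent at the steepest point crosses the starting OD. Add cells last with a multichannel so the wells start together.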